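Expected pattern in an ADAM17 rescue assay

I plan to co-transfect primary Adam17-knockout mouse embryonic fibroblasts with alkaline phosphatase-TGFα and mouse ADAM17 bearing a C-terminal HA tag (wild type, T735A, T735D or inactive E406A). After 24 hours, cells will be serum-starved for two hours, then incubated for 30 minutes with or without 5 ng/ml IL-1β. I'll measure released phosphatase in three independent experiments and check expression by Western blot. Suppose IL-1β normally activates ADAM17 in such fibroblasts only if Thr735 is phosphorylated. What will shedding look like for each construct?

Your premise makes the response depend on the cytoplasmic tail, so it is fair to ask whether the HA tag could disturb that regulation. To flatten the comparison, it would have to prevent phosphorylation of Thr735 or block whatever reads that phosphate. The tag is only nine residues long and sits roughly 90 residues away, at the end of a largely flexible tail. C-terminally tagged ADAM17 generally supports stimulated shedding, and all four constructs carry the same tag. Masking is therefore unlikely, and a response in your wild type would show directly that regulation survives.

The less certain point is how well aspartate imitates phosphothreonine, since it is smaller and carries less charge. Your premise also says that phosphorylation is necessary, which does not establish that it is sufficient. This matters for T735D but leaves the decisive comparison, wild type against T735A, intact.

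I would expect wild type to restore basal TGFα shedding and show a clear increase with IL-1β. T735A should retain basal shedding, similar to wild type or somewhat lower, but show little or no increase. E406A should stay at a low background in both conditions, reflecting other proteases such as ADAM10 and nonspecific release. If the mimic works, T735D should shed more than T735A after IL-1β. It would be already elevated with little further response if the modification is sufficient, or start near normal and remain inducible if a second signal is needed. If T735D instead resembles T735A, the likely explanation is a poor mimic, which would not contradict your premise. Express release as a fraction of medium plus lysate phosphatase activity, and compare the mature ADAM17 bands on your blot.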